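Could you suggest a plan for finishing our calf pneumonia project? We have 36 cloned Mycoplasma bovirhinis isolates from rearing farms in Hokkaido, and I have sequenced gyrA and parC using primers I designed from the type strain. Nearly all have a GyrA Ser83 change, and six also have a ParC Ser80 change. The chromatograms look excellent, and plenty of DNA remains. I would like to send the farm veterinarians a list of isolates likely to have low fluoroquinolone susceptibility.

Your primers came from the type strain, so they probably miss parC′, a divergent homolog common in Japanese isolates. Ser80 changes often occur only there while parC reads normally, so your six could be roughly half the mutants.

Retrieve parC′ from field genomes, design specific primers flanking codons 67–87, and test all 36 isolates, sequencing every product. List those combining a GyrA Ser83 change with a Ser80 change in either homolog. Predict higher susceptibility only if all ParC homologs present are wild type. The evidence is associative, so measure MICs for some, including parC′-only mutants.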